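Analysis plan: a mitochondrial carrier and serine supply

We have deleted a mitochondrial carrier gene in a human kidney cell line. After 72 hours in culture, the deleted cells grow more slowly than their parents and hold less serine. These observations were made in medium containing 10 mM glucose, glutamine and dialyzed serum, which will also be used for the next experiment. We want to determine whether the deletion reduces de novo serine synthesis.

The standard approach is to label the sugar on which the cells grow, and it falls short when that sugar reaches 3-phosphoglycerate (3-PG) slowly. That happens in galactose cultures, where a 10–30 minute spike of labeled glucose can supply the signal while leaving the established defect visible.

Our phenotype arises in 10 mM glucose. The growth sugar already labels 3-PG efficiently, and there is no galactose-dependent state to protect, so we will use ordinary tracing.

We will transfer both lines to otherwise identical medium containing 10 mM [U-¹³C₆]glucose in place of unlabeled glucose. Triplicate wells will be harvested across a time course of several hours, including early points before labeling levels off. We will measure 3-PG, phosphoserine and serine by mass spectrometry, correct for natural abundance, and report M+3 over the total of M+0 through M+3.

Provided that precursor labeling is comparable, lower product labeling in the deleted cells, read alongside pool sizes, will support reduced synthesis. Nothing here requires us to restrict glucose exposure to minutes.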